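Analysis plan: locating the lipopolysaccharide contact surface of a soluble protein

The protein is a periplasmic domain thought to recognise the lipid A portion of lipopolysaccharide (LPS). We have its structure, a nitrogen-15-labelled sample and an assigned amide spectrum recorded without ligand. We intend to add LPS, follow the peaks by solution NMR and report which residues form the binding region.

The titrant will be purified smooth LPS. Rough LPS looks sufficient because it contains lipid A, but it disperses so poorly that a true binder can appear inactive, even with detergent. The hydrophilic O-antigen of smooth LPS improves dispersal without having to touch the protein.

We will begin near 0.1 mg/mL in matched, detergent-free buffer. Before each further addition, every peak's intensity will be divided by its LPS-free value. If these ratios hold, we will proceed to about 0.8 mg/mL, or towards 2 mg/mL for weak shifts. Some proteins lose whole domains from the spectrum around 0.2–0.5 mg/mL, probably by binding slowly tumbling micelles. Such loss will identify a binding domain only.

Combined shifts will be calculated as √(ΔδH² + (0.14ΔδN)²). Residues exceeding twice the standard deviation will define a site if they cluster on the structure. We expect small shifts without saturation and will fit no Kd.

Support for this approach comes from one transport system and one serotype, so these checks must establish whether our preparation is suitable.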